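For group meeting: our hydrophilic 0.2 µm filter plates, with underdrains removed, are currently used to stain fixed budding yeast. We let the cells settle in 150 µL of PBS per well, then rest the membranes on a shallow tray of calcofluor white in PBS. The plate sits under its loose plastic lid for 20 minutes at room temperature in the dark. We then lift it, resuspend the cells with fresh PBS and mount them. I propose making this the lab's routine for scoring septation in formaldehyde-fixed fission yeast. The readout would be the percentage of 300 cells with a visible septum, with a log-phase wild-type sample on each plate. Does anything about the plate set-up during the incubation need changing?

This arrangement stains budding yeast because the cells lie on a wetted membrane, dye crosses it from below, and the wall binds what arrives. Fixed fission yeast are also far too large to enter 0.2 µm pores and should settle at least as readily, so they will occupy the same position.

Dye delivery deserves a closer look. Diffusion through the whole 150 µL would take hours, but the dye need only cross a membrane roughly 0.1 to 0.2 mm thick, which takes a few minutes at most. The few millimetres of liquid in each well could drive a slow downward flow that opposes it. However, that flow depends on the membrane, fill volume and tray depth, all of which are the same as in the procedure already in use. Changing the species gives no reason to expect poorer delivery.

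The binding target does change, since fission yeast has little or no chitin. Its primary septum, though, is rich in linear beta-1,3-glucan, which binds calcofluor strongly and stands out against the side wall. Because the readout is the presence of a septum, moderate differences in brightness between wells should not alter the count, and the wild-type sample would reveal a general staining failure.

In live cells, 20 minutes settled in PBS could disturb division through starvation or poor aeration. These cells are fixed, so they can neither begin nor complete septa. Evaporation under a lid at room temperature should be negligible over that time, and darkness protects the dye. The shared tray lets solutes pass between wells, but the cells cannot follow, so the samples remain separate.

Nothing about the plate set-up during the incubation needs changing, and I would adopt it as proposed.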